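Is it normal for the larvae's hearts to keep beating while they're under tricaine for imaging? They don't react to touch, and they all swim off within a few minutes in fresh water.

Yes, that's exactly what you want. Tricaine blocks the sodium channels that nerves need to fire, so movement and the touch response stop, while the heart generates its own rhythm and is much less sensitive at anaesthetic doses. No reaction to touch, a steady heartbeat and recovery within minutes mean that your anaesthesia is working well.

Keep your current dose. The usual range for zebrafish larvae is about 0.016 to 0.02% (160 to 200 mg/l), buffered to around pH 7. For sessions lasting hours, use the lowest concentration that keeps them still, stop the dish from drying, and glance at blood flow in the tail now and then. If it turns sluggish or the heart slows markedly, move them to fresh medium. Tricaine can lower heart rate somewhat, so keep dose, exposure time and temperature the same across groups if you measure anything cardiovascular.

The same resilience means that tricaine overdose alone is unreliable for euthanising young larvae, which can recover even after the heart has stopped, so follow it with your facility's approved secondary method.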